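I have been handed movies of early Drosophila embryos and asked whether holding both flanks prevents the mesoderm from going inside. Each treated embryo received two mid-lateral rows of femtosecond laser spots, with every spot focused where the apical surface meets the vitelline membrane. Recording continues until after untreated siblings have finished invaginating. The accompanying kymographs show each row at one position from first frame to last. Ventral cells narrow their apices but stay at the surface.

Before scoring, I ask whether I can count these rows as fixed. That assumption fails when the beam has been aimed 2–5 μm below the tissue surface. Such rows hold for a while and then come loose, and the furrow may finish late in an embryo still labelled as restrained.

Here the spots were placed at the interface itself, which is the placement that lasts through invagination. The kymographs already supply the routine attachment check, since they cover the period when the flanks would normally travel and show neither drift nor tearing. I have no release times to assign and no reason to request new embryos.

I will therefore do the ordinary analysis. I will align treated and untreated movies by the onset of constriction, measure ventral apical area over time, and score internalization, with both rows stationary for the full recording. The straightforward reading stands. These cells can constrict while the flanks are held, but internalization needs the lateral tissue to be free to move ventrally.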